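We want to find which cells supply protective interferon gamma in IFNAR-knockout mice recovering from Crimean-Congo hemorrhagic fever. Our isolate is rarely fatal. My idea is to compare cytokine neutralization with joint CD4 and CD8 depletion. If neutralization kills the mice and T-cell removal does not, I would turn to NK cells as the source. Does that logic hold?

It fails at the T-cell step. In this mouse strain, with one isolate if not more, jointly depleted animals survive better than those missing just one subset, most of which die. Survival without both subsets therefore cannot exclude either as a protective source.

Outcomes depend on the lab and model, so find out how yours behaves. Alongside neutralization, run isotype, anti-CD4, anti-CD8 and joint depletion, balancing sex, cohort and antibody load. A workable schedule is 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17. Check selective depletion in liver on day 8, when you can also stain for interferon gamma. Collect daily weights and survivors' tissue viral RNA at about three weeks.

If one antibody costs more lives than both, repeat that and read each subset against isotype. If the pair is no better, look for dominance or compensation. Tying any protection to the cytokine will take a further experiment. For now, keep T cells as candidates and add the two single arms.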